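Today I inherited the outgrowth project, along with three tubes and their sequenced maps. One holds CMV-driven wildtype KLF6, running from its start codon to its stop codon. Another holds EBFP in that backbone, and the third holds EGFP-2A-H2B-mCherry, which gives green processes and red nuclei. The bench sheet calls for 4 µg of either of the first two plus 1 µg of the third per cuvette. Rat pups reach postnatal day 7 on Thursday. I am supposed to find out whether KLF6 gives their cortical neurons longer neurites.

Seeing KLF6 and 2A in one experiment makes me check what is joined to what. When KLF6 is made as KLF6-2A-mCherry, it can lose most of its effect on growth, even though VP16-KLF7 works in that position. The evidence is narrow and the cause is unknown, but if that were my construct I would switch to the untagged gene before trusting a negative answer.

On these maps, the 2A lies between two fluorescent markers on a different plasmid. KLF6 ends at its own stop codon, so it gains no extra residues and has no partner to separate from. The sheet also already specifies one part reporter to four parts test plasmid. I can follow it as written.

1. On Thursday I will dissociate the cortices. Day 7 suits the question because baseline growth is lower than in younger neurons, which makes a gain easier to see.
2. Each cuvette will get 1 µg of reporter and 4 µg of KLF6 or EBFP, keeping total DNA at 5 µg.
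3. I will fix after two to three days and stain for βIII-tubulin in a channel clear of the fluorescent proteins.
4. I will stain spare coverslips for KLF6 to confirm that it is elevated in marked neurons. I expect about nine in ten or more to express both plasmids, and I will adjust the ratio if overlap is poor.
5. With the slides coded, I will trace at least 200 reporter-positive neurons per condition.
6. I will repeat this until I have at least three litters, then compare culture means, keeping each KLF6 culture paired with its own control.

Any difference can be reported as the effect of wildtype KLF6 under these conditions. There is no cloning to do, so my next job is coating coverslips.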